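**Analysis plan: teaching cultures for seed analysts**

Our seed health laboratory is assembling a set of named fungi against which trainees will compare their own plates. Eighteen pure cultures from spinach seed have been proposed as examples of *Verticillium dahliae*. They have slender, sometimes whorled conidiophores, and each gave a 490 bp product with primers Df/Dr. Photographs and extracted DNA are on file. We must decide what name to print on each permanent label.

Sequence the ITS region of all eighteen cultures and place it among authenticated references before printing any label. Df/Dr can give the same product from *Gibellulopsis nigrescens*, which resembles *V. dahliae* and shares hosts with it. It has also amplified *V. isaacii* and *V. longisporum* A1/D1. Agreement between microscope and gel is therefore only presumptive, and ordinary positive and water controls do not test specificity.

1. We will amplify and sequence ITS with the universal primers ITS1/ITS4, however clean the earlier band was. Poor reads will be repeated and mixed cultures repurified.
2. We will align the reads with authenticated sequences of all ten *Verticillium* species and *G. nigrescens*, trim them to equal length, and build a bootstrapped tree rooted on *Gibellulopsis*. Top database hits will not decide names, because true *V. dahliae* often matches records labelled *V. longisporum*.
3. We will run A1f/A1r, since the A1/D3 lineage of *V. longisporum* carries *V. dahliae*-type ITS. That hybrid gives a 310 bp band, whereas *V. dahliae* gives none.
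4. We will re-examine resting structures. *V. dahliae* makes microsclerotia and *G. nigrescens* makes only chlamydospores, but these can disappear in culture, so absence proves nothing.
5. We will resolve ambiguous placements by sequencing actin or elongation factor 1-alpha.

A label will read *V. dahliae* only if the sequence groups with that species, allowing for minor variation, and the A1 test is negative with a working positive control. A clean sequence overrules the Df/Dr band. Unsequenced cultures will be held as "presumptive *V. dahliae*; *G. nigrescens* not excluded". Neither LAMP nor microsatellite typing will replace sequencing.

Evidence on how often the primers cross-react is thin, and reaction conditions may matter. If known *G. nigrescens* DNA is available, we will test it in our own Df/Dr reaction.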